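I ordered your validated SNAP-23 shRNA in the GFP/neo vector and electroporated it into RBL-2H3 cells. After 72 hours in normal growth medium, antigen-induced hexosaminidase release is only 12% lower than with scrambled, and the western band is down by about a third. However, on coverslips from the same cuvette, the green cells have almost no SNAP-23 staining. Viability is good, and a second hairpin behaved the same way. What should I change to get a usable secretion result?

Enrich for the transfected cells before you assay. Your staining shows that the hairpin works in cells that receive it, and a one-third drop on the western is what you'd expect if roughly a third carry the plasmid. The rest secrete normally and mask the effect.

The simplest fix is the neo marker, since one day of G418 can substantially enrich electroporated RBL-2H3 cells. Start with at least twice the cells and add 0.6 mg/ml from 24 to 48 hours, treating scrambled identically. Wash off dead cells, replate equal numbers of survivors, sensitize with IgE overnight, and assay at 72 hours. Aim for over 80% green cells, though starting from a third you may fall short and need to titrate the G418. Repeat the western, and check that scrambled cells still respond with low spontaneous release.

If enrichment is poor, sort live GFP-positive cells at 24 to 48 hours and assay at 72 to 96 hours. Pool several cuvettes to cover losses, and sort the scrambled control with the same gate. Without a sorter, select until an untransfected dish is dead, usually 7 to 14 days, and assay the pools early, because knockdown can fade with passage.

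If prolonged knockdown is poorly tolerated, stay at 72 hours and measure antigen-induced surface CD63 on an ordinary flow cytometer, comparing GFP-positive cells between hairpin and scrambled.

Expect partial inhibition even after enrichment, since residual SNAP-23 can support some fusion. Your current numbers suggest roughly 35% less release in a pure population. Express release as a percentage of total cellular hexosaminidase, and carry the second hairpin along to support specificity.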